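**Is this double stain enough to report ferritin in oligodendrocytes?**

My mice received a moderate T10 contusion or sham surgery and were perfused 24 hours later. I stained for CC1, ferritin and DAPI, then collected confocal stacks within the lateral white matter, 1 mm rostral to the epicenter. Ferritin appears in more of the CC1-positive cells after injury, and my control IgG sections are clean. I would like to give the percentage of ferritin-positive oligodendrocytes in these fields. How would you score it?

**Best answer**

Most people would mark the CC1-positive cells and count how many contain ferritin, and that is the right analysis for your images.

The place where it becomes unreliable is injured grey matter. By a day after contusion, neurons there can stain with CC1 near the lesion, making a neuronal protein look as though it was induced in oligodendrocytes. Neither shams nor control IgG would expose that, and you would need independent markers such as SOX10 and NeuN. Your stacks all come from lateral white matter, where CC1 remains usable after injury, so your existing stain will do.

Blind the files and identify CC1-positive cell bodies around DAPI nuclei with the ferritin channel hidden. Then apply one ferritin threshold throughout, stepping through the optical sections to confirm that the signal lies inside each cell. Divide double-positive cells by all CC1-positive cells for each mouse, and compare the groups with mice as your replicates. Describe the result as ferritin expression in lateral white matter oligodendrocytes at that distance and time.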